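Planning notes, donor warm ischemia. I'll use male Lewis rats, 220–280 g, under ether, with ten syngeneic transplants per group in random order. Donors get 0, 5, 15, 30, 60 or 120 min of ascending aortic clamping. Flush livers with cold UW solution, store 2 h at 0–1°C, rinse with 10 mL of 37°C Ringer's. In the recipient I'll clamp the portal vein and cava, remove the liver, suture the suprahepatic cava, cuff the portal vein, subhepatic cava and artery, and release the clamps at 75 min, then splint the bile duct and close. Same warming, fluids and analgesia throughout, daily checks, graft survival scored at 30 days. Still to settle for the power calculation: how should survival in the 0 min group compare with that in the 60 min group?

Ordinarily, a syngeneic liver with no warm ischemia and only 2 h in UW should do well, and 60 min of warm ischemia should sharply reduce survival. Occasional anastomotic leaks would be spread across the randomised groups and would only blur that difference somewhat.

The recipient clamp time is a much bigger problem. Releasing at 75 min leaves every rat without a liver, with portal and caval return blocked and no shunt, for about three times the usual tolerable limit of roughly 25 min. Blood pools in the gut and hindquarters, cardiac output falls, and the congested bowel becomes ischemic. Unclamping then delivers an acidotic, potassium-rich load to an animal already in shock. Warming and fluids will not offset this. The graft also rewarms unperfused during that interval, so even the 0 min livers suffer substantial warm ischemia.

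The sequence needs changing. Suture the suprahepatic cava, cuff the portal vein and reperfuse immediately, aiming for under about 20 min. Then connect and open the subhepatic cava, followed by the artery and bile duct. Confirm high survival in a few 0 min transplants, and base the power calculation on pilot results from that revised operation.

As written, there is no useful difference to power for. Survival at 30 days should be at or near zero in both the 0 and 60 min groups, with most recipients dying during surgery or within the first day or so.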